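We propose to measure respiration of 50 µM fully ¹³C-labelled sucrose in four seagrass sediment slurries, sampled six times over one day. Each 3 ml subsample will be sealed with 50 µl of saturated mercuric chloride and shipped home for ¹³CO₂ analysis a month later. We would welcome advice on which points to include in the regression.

That depends on the month in transit. Wherever catalysts travel with their substrate, conversion can continue. RNA on nasal swabs faces degrading enzymes on its way to the laboratory, and keeps for days in a protease solution, probably because those enzymes are destroyed. Your vials carry cells and uneaten sucrose, so survivors could add ¹³CO₂, flattening the slope through early points or steepening it through late ones.

Even your generous mercury dose may not stop them, so choose points by carbon balance. Immediately freeze an unpoisoned 2 ml partner at every sampling, including zero, and measure its labelled sucrose. Exclude and report vials whose excess inorganic ¹³C is more than twelve times the labelled sucrose lost, allowing for measurement error, and regress the rest.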